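## Light can remove free N–H absorbance without proving assembly

In FTIR studies of amide self-assembly, lost free N–H absorbance is usually counted as hydrogen bonding. If light also oxidises the molecules, that calculation gives only an upper bound, and you risk reporting assembly that never happened. Be alert when an easily oxidised amide changes colour or gains near-infrared absorption under light.

In partly associated chloroform solutions of alkyl triarylamine trisamides, near-ultraviolet light depletes the free N–H band and raises apparent bonding by roughly 20 percentage points. A low radical count is no reassurance: the neutral molecule's ultraviolet band falls by half while EPR detects only about one radical per twenty molecules.

## Red-shifted bands from oxidation

As the free bands at 3433 and 1683 cm⁻¹ shrink, a broad band grows near 3200 cm⁻¹ and a sharp one near 1566 cm⁻¹. These come from species formed by photo-oxidation, whose own hydrogen bonding is unknown. Ordinary hydrogen-bonded stacks absorb near 3290 and 1655 cm⁻¹.

A possible explanation for the outsized change is that each radical cation alters the spectra of several neutral molecules through mixed-valence association. Alternatively, EPR may undercount the molecules that have reacted.

## Putting a ceiling on bonding

Split a solution, irradiate half, and promptly record FTIR and UV-Vis-NIR spectra of both halves at the same age and temperature. Extra free N–H loss with new absorption near 1566 cm⁻¹ and 820 nm flags the problem. Comparing the growth of those bands with EPR radical counts is a workable way to support their assignment.

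Calculate association as α = 1 − A/A₀. Here A is the integrated free N–H absorbance, and A₀ is its value for fully dissociated neutral molecules at the same concentration and path length. Report: "Bonding was X% before irradiation and at most Y% afterwards." This bound holds whatever causes the outsized change. Subtracting the radical percentage is not justified, because oxidation's share of the loss is unknown.

Small-angle scattering is a workable independent test for large, lasting assemblies, although it can miss small aggregates.

## Gels, films and other amides

Irradiated gels of these compounds show the oxidation bands with little change in apparent bonding, while films cast from irradiated solutions gain free or weakly bonded N–H. Other oxidisable amides and other solvents could share the problem, so run the same comparison, allowing for different band positions.

If no oxidation bands appear and free N–H loss is matched by growth of the ordinary stack bands, use the usual calculation. If oxidation bands accompany the loss, report an upper bound, and claim light-driven assembly only with independent structural evidence.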